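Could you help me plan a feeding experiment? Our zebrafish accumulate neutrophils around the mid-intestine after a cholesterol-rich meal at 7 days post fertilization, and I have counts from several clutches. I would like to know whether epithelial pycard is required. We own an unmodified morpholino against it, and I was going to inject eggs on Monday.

Mid-intestinal enterocytes drink luminal fluid by pinocytosis, and enough unmodified morpholino gets past their endosomes to give useful, partial knockdown. Skip Monday's injections, which would largely wear off before feeding. Put day-6 larvae in fish water containing 20 µM morpholino, wait 24 hours, and keep it there throughout the cholesterol challenge. You need no carrier or gavage. Count neutrophils around the pinocytic segment, since uptake is confined to it, and compare with siblings soaked in control oligo. The approach is only lightly tested, so verify knockdown in those enterocytes.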